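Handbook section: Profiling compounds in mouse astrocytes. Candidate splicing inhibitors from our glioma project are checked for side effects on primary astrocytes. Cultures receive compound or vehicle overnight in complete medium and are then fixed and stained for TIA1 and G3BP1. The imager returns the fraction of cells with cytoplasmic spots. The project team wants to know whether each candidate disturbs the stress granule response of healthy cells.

None of these wells is stressed. Vehicle cells therefore score near zero, and a candidate that abolishes granule assembly looks harmless.

1. Split both compound and vehicle wells, giving half arsenite (0.25 mM, final 30 min). Splicing inhibitors can suppress assembly almost completely, but only a challenge exposes this.
2. Record positive cells and granule area after several exposure times, because shrinkage can precede loss. Nest areas within independent preparations.
3. Where compound alone produces spots, check eIF3b, eIF4B and RPS6 enrichment against arsenite granules. TIA1 and G3BP1 also mark other bodies, including madrasin puncta, which lack those three.
4. Test whether cycloheximide (100 μg/ml, 30 min) dissolves the spots and ISRIB pretreatment (5 μM, 3 h) prevents them, and measure phosphorylated over total eIF2α. Combine the evidence, as noncanonical granules exist. Log untested spots, or resistant ones lacking those markers, as "stress-like granules".
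5. Repeat suppression with an unrelated splicing inhibitor and with thapsigargin to exclude drug-specific effects.
6. Titrate doses and times in astrocytes, because these conditions rest mainly on one human cancer line.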